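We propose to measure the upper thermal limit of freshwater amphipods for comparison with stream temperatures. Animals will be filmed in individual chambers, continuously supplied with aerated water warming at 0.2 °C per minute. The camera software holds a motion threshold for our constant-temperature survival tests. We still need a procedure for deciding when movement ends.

Comments: Animals exhausting their oxygen would be the usual objection, but the aerated flow covers that.

The stored threshold is more troublesome, because it describes background noise under other conditions. Timing the end of a signal means risking both an early call, from missed traces, and a late one, from noise. A new background can reverse the net error.

In flies, settings that score static knockdown early can overestimate the limit on a ramp, probably through false detections after coma. For amphipods this is only a suspicion, although warming aerated water does release bubbles. Counting those as limb beats would make streams look safer than they are. Find the direction of error in this assay directly:

1. Film dead amphipods through the entire ramp, with flow running, and set a fresh threshold.
2. Subtract it from activity summed over about 15 seconds.
3. Replay any last movement long after activity collapses.
4. Compare a subset with manual scores, treating automated limits as relative until then.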